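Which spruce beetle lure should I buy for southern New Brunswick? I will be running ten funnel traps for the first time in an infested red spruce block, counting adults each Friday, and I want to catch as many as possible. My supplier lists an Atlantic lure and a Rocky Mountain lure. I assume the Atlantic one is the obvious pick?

Neither is your best option. Both catch far fewer there than MCOL plus seudenol with spruce terpenes, which beats the Atlantic product severalfold and traps many fewer of the predator *Thanasimus dubius*. A closer fit to eastern pheromone is one possible reason, and greater attractiveness in any region is another. Readers outside New Brunswick should test it against their current lure before switching. You can go straight ahead: ask for racemic MCOL and racemic seudenol dispensers (each 2 to 4 mg/day at 25°C) and terpenes (120 to 130 mg/day at 25°C), and leave frontalin off the order.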